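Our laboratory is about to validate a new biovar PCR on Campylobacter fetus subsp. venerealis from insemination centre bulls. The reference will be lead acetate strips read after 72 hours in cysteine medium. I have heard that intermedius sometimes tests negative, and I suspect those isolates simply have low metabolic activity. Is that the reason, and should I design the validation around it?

Design around the late positives, because they do occur. Some intermedius isolates are negative at 72 hours, and most of them are positive by five days, while biovar venerealis remains negative. With your present reference, correct intermedius calls by the new PCR could be scored as errors.

Low metabolic activity might be the cause, but that has not been shown. A light inoculum or a test working near its detection limit could also account for it. Reading later helps in either case.

1. Confirm the panel by PCR for nahE and ISCfe1, requiring both and preferably using ISC2 primers. Subsp. fetus carries the intact L-cysteine transporter and usually blackens strips, and glycine tolerance does not separate the subspecies reliably.
2. Incubate uninoculated medium, a biovar venerealis strain and an established intermedius producer with every run for five days. If anything other than the producer blackens among these controls, or the producer stays white, look into purity and reagents first.
3. Score at 72 hours and return to every negative on day five. Call positives on either day intermedius. As a rough guide, this may shrink the missed share from around a fifth to a few percent. Your bulls could give quite different rates, so tally your own.
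4. Test the remaining negatives with the existing L-cysteine transporter PCR. Take 310 bp as venerealis. With 714 bp, favour intermedius and show both findings, since full-length genes do not demonstrate H2S production.
5. List those strip-negative, 714 bp isolates separately. If your new assay targets the same locus, agreement between the two PCRs is not independent biochemical confirmation.

Make the five-day strip your biochemical reference, and write transporter PCR into the protocol for every isolate still negative then.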